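# Checking marine records against the seafloor can remove half of those with a depth

In marine occurrence records pooled from databases such as GBIF and OBIS for northern European seas, where most records come from shallow water, about half of those with a depth lie deeper than the seafloor in their bathymetry pixel. This happens with pixels roughly 100–500 m wide, apparently even after allowing for reported depth accuracy. Very few of the records that pass are classed as benthic (at the bottom). Deleting records that fall "below the seafloor" looks like minor cleaning, but here it is a major change to the dataset.

A mismatch does not show whether the depth, the position or the grid is wrong. A pixel gives one value for an area in which depth varies, so a valid sample can fail. One possible reason for the large loss is that bottom samples sit right at the cutoff, where small errors reject them. A processing artefact could also explain it. Either way, a scarcity of benthic records after filtering is not enough to show that the seabed is poorly sampled.

A coarse check against the 500 m depth contour rejects very few records, but only those reported deeper than the contour can fail it. Passing it says little about what the pixel check will remove.

The following is a workable way to see where records are lost, although it does not recover them or identify which are wrong:

- Split the region at a meaningful contour, such as 500 m, and exclude records reported deeper than it but located on its shallow side.
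- Compare the remaining depths with their pixels, allowing for reported depth accuracy. Label each record planktonic (above the bottom), benthic or below the seafloor.
- Withhold below-seafloor records from the habitat split, but keep them flagged in the dataset.
- Report the losses from the two checks separately.

Results differ between labs, and the size of the loss isn't established for other regions, grids or tolerances, so check your own data. On a random sample of records with a depth, count those from known bottom-dwelling taxa and those from other taxa, before and after the pixel filter. A large drop in either group means that the filter is more than minor cleaning for you.

Analyses that need only position, such as coarse coverage maps, can skip the pixel filter. If you need a habitat split from similar data, be prepared to lose about half of the records with a depth, and flag them instead of deleting them.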